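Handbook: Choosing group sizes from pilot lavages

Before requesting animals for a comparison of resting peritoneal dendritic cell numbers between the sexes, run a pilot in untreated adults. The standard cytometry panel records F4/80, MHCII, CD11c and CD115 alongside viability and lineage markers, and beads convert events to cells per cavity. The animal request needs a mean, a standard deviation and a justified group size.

1. Include intracellular RELMα and its fluorescence-minus-one control in the pilot. F4/80-low MHCII+ cells bearing both CD115 and CD11c mix macrophages with apparent dendritic cells, and neither CD64 nor CD206 resolves them.
2. Assign RELMα+ double-positive cells to macrophages. Add the RELMα− ones to each mouse's CD115− CD11c+ dendritic cells, because excluding everything CD115+ lowers the mean and can distort the variance.
3. Calculate group size from these totals. Evidence for the split is modest, so repeat the calculation with all double-positive cells included, then excluded, to check sensitivity.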